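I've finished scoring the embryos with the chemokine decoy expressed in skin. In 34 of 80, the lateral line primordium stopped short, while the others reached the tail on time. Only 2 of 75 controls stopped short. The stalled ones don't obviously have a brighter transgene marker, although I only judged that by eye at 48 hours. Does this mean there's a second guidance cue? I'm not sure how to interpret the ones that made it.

No, this doesn't require a second cue. Stalling in 43% versus 3% is a clear effect, and the others most likely retained enough chemokine to migrate, since a sink often removes only part of the supply. I'd check these in order:

1. Decoy levels may have varied when it mattered. Brightness at 48 hours is a poor guide, so measure it along the migration path at 22 to 30 hours, including any gaps, and follow embryos individually.
2. Some may have slowed and recovered. Time-lapse imaging or scoring position at 30 and 36 hours will show this.
3. The decoy may be only just strong enough. Increase its dose or remove one copy of cxcl12a, which should stall more primordia.

If you have tagged chemokine or a signalling reporter, measure depletion directly in the successful primordia. Match controls for stage and position, since both affect exposure.

I'd pursue another cue only if primordia still arrived with chemokine signalling demonstrably absent, using cxcl12a mutants as the benchmark.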